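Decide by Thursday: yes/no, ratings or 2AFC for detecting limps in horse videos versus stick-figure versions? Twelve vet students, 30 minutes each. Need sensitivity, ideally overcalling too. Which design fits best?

Use ratings, on a six-point scale from "definitely sound" to "definitely lame". You get sensitivity from the ROC area and overcalling from sound horses rated 4 or above. Choose 2AFC only if you can drop overcalling, or yes/no if students struggle with the scale.

1. Aim for 160 trials, with 40 sound and 40 lame per format. Five-second clips leave time for ten practice trials and a break.
2. Make both formats from the same independently verified recordings, with the audio muted.
3. Block by format, since stick figures mixed among videos might draw "lame" ratings just for looking odd. Shuffle sound and lame within blocks, counterbalance the order, and give feedback only in practice.
4. Pilot on two other people, choosing limps subtle enough for about 75% correct.
5. Compare formats within students. Twelve will reliably reveal only large differences.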